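Infrared beams across a cage are meant to measure sleep without electrodes: a mouse that breaks none for 40 seconds counts as asleep. This works reasonably in lean mice, but can miss the extra sleep of obese ones, possibly because wider bodies trip beams more easily.

Similarly, an RNA probe that is dim in solution until cut can be bright while still intact in a gel, probably because electrophoresis alters its quencher. Corrections taken from solution then underestimate cutting. Both rules carry their original circumstances with them.

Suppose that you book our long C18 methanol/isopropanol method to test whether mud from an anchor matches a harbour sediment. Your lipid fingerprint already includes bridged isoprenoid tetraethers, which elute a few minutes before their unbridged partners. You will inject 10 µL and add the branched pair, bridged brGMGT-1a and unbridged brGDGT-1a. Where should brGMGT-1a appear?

Your only guide comes from another compound family, and borrowed expectations make new cases resemble old ones. The isoprenoids are your lean mice, or your probe in solution. Following them, you would search too early and could drop a real component from the fingerprint.

Expect brGMGT-1a just after brGDGT-1a, as a double peak about 0.4 and 0.7 minutes later. The reversal is unexplained, and these offsets come from one method, so measure yours. Locate brGDGT-1a at m/z 1022.010, then inspect the following minute at 1019.994, using 3 ppm windows. Please request MS/MS for each candidate: brGDGT-1b has the same formula, but readily loses a whole alkyl chain, a loss that the bridge suppresses.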